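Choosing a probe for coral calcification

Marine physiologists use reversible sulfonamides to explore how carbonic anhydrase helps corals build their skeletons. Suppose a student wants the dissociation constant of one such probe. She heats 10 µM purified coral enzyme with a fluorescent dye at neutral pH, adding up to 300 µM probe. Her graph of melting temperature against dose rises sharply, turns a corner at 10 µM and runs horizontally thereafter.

The corner is the point to use. Equilibrium theory requires excess ligand to raise Tm further, so fitting the horizontal stretch mistakes the missing rise for weaker binding. Slow release of a picomolar ligand is the suspected, untested explanation.

Measure active protein, Pt, and sample closely from half to twice that concentration. Take the first saturated dose, Lt, its melting temperature, T, and the probe-free value, T₀. In kelvin and molar units, calculate:

ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

Ku = exp(−ΔGu/RT)

Kd(Tr) = [Lt/(Ku − 1) − Pt/(2Ku)] exp[(ΔHb/R)(1/Tr − 1/T)]

Here ΔHu and ΔCp are known unfolding parameters, ΔHb is the binding enthalpy, and Tr is the reporting temperature.

Every new enzyme requires a check. Weaken binding at pH 5, redetermine the unfolding parameters, and repeat. Dividing each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs belongs to the sulfonamide and pKz to zinc-bound water, should give intrinsic values within about twofold.

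The procedure excludes covalent probes and corners far above one equivalent, which may signal poor solubility.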